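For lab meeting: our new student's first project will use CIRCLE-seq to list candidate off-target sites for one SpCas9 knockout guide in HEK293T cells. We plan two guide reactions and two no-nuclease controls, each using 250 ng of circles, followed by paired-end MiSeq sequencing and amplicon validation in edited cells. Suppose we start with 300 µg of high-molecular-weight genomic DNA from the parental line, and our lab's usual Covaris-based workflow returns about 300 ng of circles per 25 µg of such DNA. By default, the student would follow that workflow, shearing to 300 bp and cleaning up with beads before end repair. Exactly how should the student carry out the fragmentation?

Four reactions at 250 ng require 1 µg of circles. At 300 ng per 25 µg of genomic DNA, that takes about 83 µg of starting material. Four standard preparations consume 100 µg and should return about 1.2 µg, giving a 20% margin and leaving enough DNA to repeat everything twice. The low recovery, about 1.2%, therefore does not justify a new fragmentation method, and losses from shearing and bead cleanup are already included in it.

Library complexity is also adequate. At roughly 3.3 pg per haploid genome, each reaction contains about 75,000 genome equivalents. Random breaks every 300 bp interrupt a given 23 bp target in only about 7% of copies, leaving tens of thousands intact. MiSeq depth is more likely to limit detection than fragmentation is.

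Acoustic shearing leaves ragged ends and some damaged molecules, but end repair and exonuclease removal of linear DNA deal with most of these, and the no-nuclease controls reveal the remaining background. Amplicon sequencing then tests which candidates are edited in cells. Loading all the DNA into one tube could change viscosity and fragment size, but keeping the usual load per tube avoids that, and the starting DNA is the same kind on which the stated yield is based.

Nothing here poses an appreciable risk to the default workflow. The student should take four 25 µg aliquots, shear each to 300 bp on the Covaris using the lab's usual tubes, volume, buffer and settings, clean up with beads at the usual ratio, and proceed to end repair.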